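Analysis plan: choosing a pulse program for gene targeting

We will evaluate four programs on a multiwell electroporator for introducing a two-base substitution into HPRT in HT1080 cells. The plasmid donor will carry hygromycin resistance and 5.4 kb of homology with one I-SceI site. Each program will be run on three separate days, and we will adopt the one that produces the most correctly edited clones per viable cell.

The conventional design would give every well the same linearized donor, which risks leaving too few edited clones to rank the programs. In electroporated HT1080 cells, pre-cut HPRT donor produces around one third of the resistant colonies that circular donor produces with an I-SceI plasmid. A smaller proportion of those colonies is targeted, so all four programs could score zero. We will therefore have the donor cut inside the cells.

1. The I-SceI site will lie about 0.55 kb from the substitution in every arm. Edits near the break are frequently lost, and the working range is roughly 0.5 to 1.2 kb, with no proven best distance.
2. The mixture will contain 10 micrograms of circular donor and 13 micrograms of plasmid encoding nuclear-localized I-SceI per 0.8 mL. For 0.1 mL wells, we will start at the same concentrations, using 1.25 and 1.625 micrograms. A full 0.8 mL cuvette run each day will show whether the smaller format costs yield.
3. We will measure survival by plating without drug and select the remaining cells in hygromycin.
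4. We will plan on about one targeted clone per thousand resistant colonies, with a fifth to a third retaining the substitution. Ten edited clones will thus take some 30,000 to 50,000 colonies per program, so we will combine replicate wells and screen colonies in pools.
5. A clone isolated from a positive pool will count only if both junctions amplify, the unmodified single-copy locus is absent and sequencing shows the substitution.
6. We will report resistant, targeted and edited clones separately, each divided by viable cells plated, with Poisson intervals and the values for each day.

We will adopt the program with the highest edited yield per viable cell, using cell survival to decide between programs that the counts cannot separate.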